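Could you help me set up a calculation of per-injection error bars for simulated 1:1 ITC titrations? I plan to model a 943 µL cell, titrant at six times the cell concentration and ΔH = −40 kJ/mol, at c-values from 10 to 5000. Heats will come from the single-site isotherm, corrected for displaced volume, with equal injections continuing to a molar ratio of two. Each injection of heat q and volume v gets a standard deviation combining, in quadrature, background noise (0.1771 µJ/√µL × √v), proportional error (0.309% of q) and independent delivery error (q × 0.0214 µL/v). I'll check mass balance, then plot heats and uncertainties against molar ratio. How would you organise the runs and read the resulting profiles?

If these error bars proved wrong despite perfect mass balance, I would look at the assumption that a delivery error affects only its own injection. Each error also changes how much titrant is present for every later injection. Mass balance on nominal volumes cannot reveal this. It barely matters on the plateau, but near equivalence the accumulated error determines how many free sites remain.

For a rough size, take 25 injections of 11 µL into 0.1 mM binding sites, giving 24 µJ per microlitre on the plateau. Equivalence comes after about 13 injections, when the accumulated error is 0.0214 × √13, or 0.077 µL. The resulting heat error is that volume times the fall in heat per microlitre across the injection. This fall is roughly 6% of the full value at c = 10, 20% at 100, 50% at 1000 and 80% at 5000.

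The missing term is therefore about 0.1, 0.4, 1.0 and 1.5 µJ respectively, against about 0.75 µJ from your formula at the midpoint. It is minor at low c, but at high c the true standard deviation is about twice yours. Much lower concentrations would bury it in background noise, while higher ones would make the discrepancy about threefold.

I would run a logarithmic grid of c, stating whether you vary affinity or concentration. For each condition, simulate a few thousand titrations, drawing every volume with a 0.0214 µL standard deviation and recalculating cumulative composition, displacement and heat. Then add background and proportional noise only. Plot the resulting standard deviations beside your formula, vary the injection count, and retain the covariance for any fitting. Expect agreement at low c and on the plateaus. From c of several hundred upwards, expect an uncertainty peak at the one or two injections spanning equivalence, which your formula would miss.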